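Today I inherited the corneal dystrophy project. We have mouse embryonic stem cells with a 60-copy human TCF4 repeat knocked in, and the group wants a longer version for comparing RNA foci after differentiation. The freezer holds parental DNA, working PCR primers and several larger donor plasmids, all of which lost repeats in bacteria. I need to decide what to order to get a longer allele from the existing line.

My instinct is to protect the flanks with a nickase, but its success at C9orf72 does not seem to carry over to TCF4 or FXN. These triplet repeats can grow after an adjacent double-strand break. I will order wild-type Cas9 protein and one guide cutting about 15 bp outside the tract, then electroporate the complex without a donor. Only a few percent of clones should expand, so I will screen 200–300 by PCR and sequence candidates, including both flanks. Support is limited and varies between labs, so I will check one plate before committing further.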